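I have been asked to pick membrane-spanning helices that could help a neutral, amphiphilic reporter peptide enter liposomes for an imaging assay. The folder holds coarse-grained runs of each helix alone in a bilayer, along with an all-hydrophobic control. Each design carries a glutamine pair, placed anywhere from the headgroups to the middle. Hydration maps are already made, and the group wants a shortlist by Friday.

Polar residues near the midplane ease crossing by depleting lipid tails without admitting water, so my maps could undersell the deepest designs. I need the mean number of tail beads within 2.0 nm of each helix laterally and 0.5 nm of the membrane center vertically. I will rank by control minus design, largest first. Water, counted within 2.5 nm laterally and 2.0 nm vertically, will separate close candidates. If replica errors hide the differences, I will favor deeper residues. Labs report mixed results, so I will check my shortlist with free-energy calculations.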